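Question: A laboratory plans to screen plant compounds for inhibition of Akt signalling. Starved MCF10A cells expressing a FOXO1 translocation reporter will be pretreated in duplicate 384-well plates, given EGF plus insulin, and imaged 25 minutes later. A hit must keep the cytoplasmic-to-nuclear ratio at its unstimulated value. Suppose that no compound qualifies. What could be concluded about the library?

Model answer: The hit rule demands that a response vanish when one of its drivers is removed. If anything else contributes at the time of reading, even a perfect inhibitor leaves a remainder and can fail the test.

Here the response is nuclear export, and at 25 minutes part of it resists Akt inhibition, probably through other kinases activated by the growth factors. The screen is therefore biased towards false negatives. An empty hit list would not show that the library lacks Akt inhibitors.

In this system the reporter reflects Akt specifically only after the first hour or so. A true inhibitor permits a temporary rise and then holds the ratio down. The laboratory should first record time courses with vehicle and with two distinct reference inhibitors, such as MK2206 and ipatasertib, each at its lowest fully effective dose. It should then screen in a window where both references stay near or below unstimulated wells and vehicle stays high, for example from 90 minutes onward, and define hits against those references on every plate.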